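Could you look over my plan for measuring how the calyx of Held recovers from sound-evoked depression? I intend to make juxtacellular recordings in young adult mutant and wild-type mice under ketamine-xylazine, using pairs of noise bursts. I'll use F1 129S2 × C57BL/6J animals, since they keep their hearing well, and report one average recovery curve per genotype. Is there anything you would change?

I would change the background to C57BL/6J. Your hybrids show so little sound-evoked depression that you would have almost no recovery to fit. Their spontaneous firing is about twice as fast, which may leave the synapses depressed beforehand, although that explanation is unproven. C57BL/6J mice do lose high-frequency hearing with age, but young adults can still hear normally at 32 kHz. Work at 30–60 days and confirm hearing with auditory brainstem responses.

For each neuron, count spikes in silence before playing your bursts. Take the EPSP's maximum rate of rise as synaptic strength, and divide its mean over the final 50 ms of the first burst by its pre-sound mean. Then fit a single exponential to recovery across the gaps. Wild-type time constants should average around 200–250 ms.

I would also replace the single average, which can shrink a genotype difference by about half. Wild-type cells firing under 20 Hz depress most, by roughly 40%. Record about twice as many cells as you need in that class, and compare genotypes separately under and over 20 Hz.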